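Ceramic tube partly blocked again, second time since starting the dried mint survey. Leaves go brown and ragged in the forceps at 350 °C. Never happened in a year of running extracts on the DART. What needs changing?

Most likely the leaves are scorching and crumbling in the gas stream, and the fragments are being sucked into the ceramic tube. Dried mint is brittle, and its oils and scorching products leave a sticky film that catches the debris. Your extracts had no solids to shed.

To keep running leaves directly, change these in order:

1. Contain the leaf. Wearing gloves, fold a 7 cm disc of qualitative filter paper (80 g/m²) in half twice and put about 10 mg in the tip of the cone. Clamp it shut with the tip on the gas axis, at the same height each time, and the clamp outside the stream. The paper holds back fragments, lets analytes through and probably spreads the heat. Weak peaks may drop, so check yours, and run an empty cone as a blank.
2. Lower the temperature. Start at 200 °C, or 150 °C if it still browns, since menthone and carvone desorb readily. Go up in 50 °C steps to 350 °C only if you are missing heavier compounds.
3. Limit the exposure. Allow about 30 seconds per cone, as over a minute can scorch both paper and leaf, and keep the sample about a centimetre from the tube.

The surest fallback is to go back to extracts. Shake about 50 mg of leaf in 1 mL of methanol for a few minutes, centrifuge, and sample the supernatant on a sealed glass capillary. Ethyl acetate is a good alternative if you mainly want terpenes.

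Clean the tube before restarting, because leftover residue will catch more. Let it cool, remove it according to the manual, and tap it out over white paper. Flakes point to shedding, so the cone matters most, while a brown film points to condensed vapour and calls for less heat and smaller pieces. Sonicate it in methanol and water, then methanol, and dry it fully. If the signal stays low after refitting, check the MS inlet behind it for debris.

Keep a spare tube handy, and run a blank and check standard every ten samples or so to catch any restriction early. The paper, extraction and a lower temperature can all change relative peak heights, so rerun the earlier mint samples if you are comparing profiles across the survey.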